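**Counting microglia in mixed cultures**

Isolectin IB4 is often treated as a stain for all microglia. In fixed rat cortical cultures with an astrocyte layer, it brightly labels only the round ones, while Iba1 and CD11b label both round and ramified cells. An IB4 count therefore underestimates the total. A rise in that count cannot tell you whether microglia have multiplied or simply rounded up.

**Why cells are missed**

Judged by eye, ramified cells stain weakly and barely stand out from a faint background, which may come from astrocytes. Why they stain weakly is unsettled. They may bind less lectin than activated cells, or the staining may be too insensitive for thin cells, with compact ones looking brighter whatever their state.

**What to do**

Use Iba1 or CD11b for totals. ED1 shows both forms less well.

1. A workable preparation is 4% paraformaldehyde for 25 minutes, permeabilization in 0.1% Triton X-100, and two hours of blocking in 2% donkey serum.
2. Incubate overnight at 4°C with anti-Iba1 (1:800) or anti-CD11b (OX42, 1:50), then with a Cy3 or Cy5 secondary for one hour. Add FITC-IB4 to count round cells.
3. Stain sister cultures together and image them with fixed settings. At least ten random fields per culture is workable.
4. For the total, count antibody-positive cells per field, whatever their shape.
5. Count round, IB4-bright cells separately on coded images, with constant intensity and size limits, and compare with control sister cultures. This is a workable activation readout: these cells stain for IL-6, and activating treatments raise their number. It excludes intermediate forms, so it doesn't capture all activation. Support activation claims with a marker such as IL-6.

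**Checking your preparation**

Co-stain untreated and treated coverslips with IB4 and Iba1. Score the lectin alone, then reveal Iba1 and count the cells you missed. Include both conditions, because a treatment that changes cell shape can change the share missed. Confirming that lectin-positive cells carry Iba1 tests specificity, but cannot reveal missed cells.

**Limits**

The pattern holds in virus-infected and uninfected cultures, but the size of the undercount isn't established. Whether it extends to mouse or human cultures, tissue sections, or other lectin staining conditions is open, so run the check there too.

If IB4 marks the same cells as Iba1 in both untreated and treated samples, it is adequate for totals in that preparation. Otherwise, count totals with Iba1 or CD11b and keep IB4 for the round subset.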